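A rat stands on its hind legs, nibbling a biscuit, while a tester presses a filament against its chin. At 15 g, where a typical paw series ends, it often carries on eating. Stiffer filaments make it flinch, so the chin was sensitive all along. In general, a range of stimuli fitted to one target can end before another begins to respond.

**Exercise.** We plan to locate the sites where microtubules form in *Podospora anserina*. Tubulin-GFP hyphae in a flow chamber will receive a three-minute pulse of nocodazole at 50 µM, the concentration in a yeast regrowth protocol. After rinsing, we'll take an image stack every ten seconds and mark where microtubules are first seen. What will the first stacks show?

**Solution.** Notice that the stimulus was sized for something else. If the present target's threshold is higher, it will pass through the treatment much as it entered. The yeast dose corresponds to the last paw filament, and the hyphal bundles to the chin, although only the logic is shared.

The first stacks may well contain long bundles that never disappeared. We could mistake these for very rapid regrowth and mark false sites of origin, or decide that these microtubules are immune to the drug.

On mounting in nocodazole, *Podospora* can hold on to bundles at 175 µM, yet lose almost all of them at 350 µM. Why it needs so much is unknown. Results elsewhere are mixed, and a flow chamber may behave differently, so test yours. Prepare a 10 mg/mL stock, of which 10.5 µL per mL of final medium gives 350 µM. Try that and three successive twofold dilutions, keeping DMSO at about 1.1%. Image before rinsing, and use the weakest pulse that has cleared the bundles by three minutes.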